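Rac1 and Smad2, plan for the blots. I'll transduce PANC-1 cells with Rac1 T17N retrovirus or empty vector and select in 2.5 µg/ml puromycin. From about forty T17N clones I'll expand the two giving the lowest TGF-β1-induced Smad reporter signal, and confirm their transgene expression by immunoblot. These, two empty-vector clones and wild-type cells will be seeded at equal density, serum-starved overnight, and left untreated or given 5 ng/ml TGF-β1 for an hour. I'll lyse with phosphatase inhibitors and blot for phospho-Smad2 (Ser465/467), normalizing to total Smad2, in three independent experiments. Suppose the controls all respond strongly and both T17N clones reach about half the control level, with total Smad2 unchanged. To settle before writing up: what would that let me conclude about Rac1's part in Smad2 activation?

The difficulty is how the clones get picked. Reporter signal depends on Smad activation, so taking the lowest two of forty selects for weak signalling, whatever its cause. PANC-1 clones vary, and the bottom two of forty empty-vector clones could plausibly also show half the phospho-Smad2. My controls face no such selection. Confirming the transgene doesn't establish causation, and three experiments only remeasure the same clones. I should instead compare pooled transductants, or clones chosen on T17N expression alone, and cross-check with Rac1 knockdown. As planned, I could conclude only that these two clones phosphorylate Smad2 poorly, and not that Rac1 contributes to its activation.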